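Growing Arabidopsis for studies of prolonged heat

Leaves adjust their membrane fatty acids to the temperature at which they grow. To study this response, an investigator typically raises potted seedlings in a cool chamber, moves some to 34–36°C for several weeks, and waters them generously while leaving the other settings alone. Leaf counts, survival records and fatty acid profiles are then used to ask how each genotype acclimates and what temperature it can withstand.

Among the settings left alone is relative humidity, commonly about 60%. For prolonged growth above roughly 32°C, it should be 80% or higher. Humid air permits about a month of vegetative growth at 36°C, whereas drier air can stop growth several degrees lower. Watering and evaporative cooling are unreliable protection, probably because the roots cannot keep pace with transpiration. At a fixed relative humidity, evaporative demand more than doubles between 22°C and 36°C.

Before introducing plants, heat the chamber and log humidity at canopy height. Correct any shortfall with a humidifier or vented covers, and measure the temperature again. Transfer seedlings after seven days at 17°C, and keep the air humid until harvest 25–30 days later. Give controls a similar evaporative demand: 22°C at 55% closely matches 36°C at 80%.

The 80% minimum reflects one laboratory's practice and should be piloted locally. When a genotype fails, compare humidities at that temperature before concluding that it has reached its limit. Always state the humidity at which a limit was found.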